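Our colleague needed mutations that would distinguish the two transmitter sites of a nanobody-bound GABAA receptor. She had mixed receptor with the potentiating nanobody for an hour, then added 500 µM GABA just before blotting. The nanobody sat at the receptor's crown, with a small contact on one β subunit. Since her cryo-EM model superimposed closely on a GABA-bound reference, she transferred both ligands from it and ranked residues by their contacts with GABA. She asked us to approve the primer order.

Hold the order, because one set of contacts may describe a ligand that is absent. The nanobody had an hour to act on empty receptors. A potentiator can apparently tilt a subunit through a small, remote contact and close its loop C, so GABA added later cannot enter. Such a pocket would still superimpose well on the reference.

She should first identify the pocket whose loop C comes from the touched β subunit and treat it as possibly vacant. Next she should delete both transferred ligands and reconstruct without symmetry. At a threshold giving strong GABA density in the untouched site, she should examine the suspect one, making sure the surrounding side chains are just as well defined.

If density is missing, she should repeat the preparation with GABA ahead of the nanobody. Restored density would support exclusion by early closure. Continued absence would point toward competition, negative cooperativity or weak local resolution. This check matters because the effect is sparsely documented and a blank pocket could be partly occupied. The mutations should then be ranked using only sites with demonstrated ligand density.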